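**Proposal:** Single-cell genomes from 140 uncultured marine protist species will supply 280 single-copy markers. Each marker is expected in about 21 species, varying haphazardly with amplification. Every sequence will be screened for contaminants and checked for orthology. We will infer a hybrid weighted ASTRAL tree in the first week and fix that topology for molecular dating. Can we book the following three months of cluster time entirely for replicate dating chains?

**Review:** Foreign DNA is the first thing most readers will fear in single-cell assemblies, but your screening addresses it. The schedule is more exposed by its reliance on one estimator applied to a mostly empty table. The best performer on well-filled tables need not stay best on such input, and later steps that treat its answer as fixed inherit its mistakes.

Your markers will each be missing from 85% of species. On simulated genes, hybrid weighted ASTRAL leads ASTRAL-III at 20–60% random absence, yet can trail it at 80%. With no known cause, I can only suspect that this extends to amplified protist genomes. If it does, your chains could agree beautifully on the ages of clades that never existed.

Reserve time for settling the topology before the dating begins. Verify that dropout is scattered, as markers confined to clades would make support-weighted ASTRID the candidate instead. Then run Asteroid and unweighted ASTER alongside ASTRAL-III, which is itself doubtful beyond 90% missing. To test the suspicion, simulate genes on a plausible protist tree, delete sequences according to your actual dropout, and re-estimate gene trees and supports. Paired Robinson–Foulds errors should show whether the weighted analysis suffers under your conditions. Divide the dating chains among the topologies that remain credible.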